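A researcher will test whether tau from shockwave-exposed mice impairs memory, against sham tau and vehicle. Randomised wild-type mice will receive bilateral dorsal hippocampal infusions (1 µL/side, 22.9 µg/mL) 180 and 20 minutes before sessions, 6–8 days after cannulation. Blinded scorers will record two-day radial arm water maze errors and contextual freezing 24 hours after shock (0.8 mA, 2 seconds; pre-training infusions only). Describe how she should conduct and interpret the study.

It helps to follow the mouse through a testing day. About a week after surgery, it is handled and infused, rests for over two hours, and is infused again twenty minutes before swimming or conditioning. It may still be aroused, and it will become wet and tired across trials. Those experiences are shared by all three groups, so they would mislead only if they pushed controls to chance performance. That is unlikely with habituated, awake mice, slow infusions of about a minute or more, injectors left briefly in place, and warming between trials.

The mouse might also see, swim or feel the shock differently after tau. To explain the result, that change would have to be specific to shockwave tau and large enough to alter arm choices or freezing. Roughly 23 ng per side, delivered locally, is unlikely to cause such a deficit, and sham tau controls for the protein load. Hippocampal treatment can alter activity, however, so she should check visible-platform performance, swim speed, open-field behaviour, pre-shock freezing and shock thresholds under the same dosing.

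Finally, the mouse learns shortly after infusion but is tested for freezing a day later without one. That makes an acute motor effect on freezing unlikely, while leaving effects on learning and consolidation inseparable.

I would have her proceed as designed, preparing both tau samples identically, staggering infusions to preserve the intervals and verifying cannula placement. She should run fear conditioning after the maze or in a separate cohort, with shock thresholds last. Errors should be analysed across trial blocks by mouse, with shockwave versus sham tau as the main comparison. More errors and less contextual freezing, with sham resembling vehicle and performance checks normal, would support impaired hippocampal memory formation by the shockwave preparation. Equal impairment by both preparations would not implicate shockwave exposure, and loss of the effect after tau immunodepletion would tie it to tau itself.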